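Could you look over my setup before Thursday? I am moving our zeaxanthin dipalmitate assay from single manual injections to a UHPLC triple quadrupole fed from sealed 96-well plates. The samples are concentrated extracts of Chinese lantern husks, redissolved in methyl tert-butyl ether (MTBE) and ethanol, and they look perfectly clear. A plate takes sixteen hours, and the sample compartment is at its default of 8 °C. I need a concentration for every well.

Raise the sample compartment to 20 °C, and guard against oxidation with 0.1–0.2% butylated hydroxytoluene in your extraction solvent. When chilled, this very apolar ester can lose roughly a tenth of its signal each hour, even with MTBE present, so your later wells could read far too low. Slow crystallization is the likely cause, though it is unproven, and a clear solution at loading does not exclude it. Before Thursday, inject your richest extract hourly for sixteen hours at the new setting and confirm that its area stays level.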